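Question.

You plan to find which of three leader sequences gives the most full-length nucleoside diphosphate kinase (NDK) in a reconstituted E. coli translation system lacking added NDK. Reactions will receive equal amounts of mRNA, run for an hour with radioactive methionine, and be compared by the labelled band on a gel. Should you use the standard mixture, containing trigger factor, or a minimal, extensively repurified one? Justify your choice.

Model answer. The enzyme being made is also native to the cells that furnished the reagents. Such overlap misleads when the measurement cannot distinguish existing material from new. Trigger factor can carry high NDK activity even after stringent repurification, so experiments that depend on new NDK making CTP call for omitting it, passing the other proteins through two affinity columns, and washing the ribosomes with salt and detergent.

Here, however, the signal is incorporated label. Host NDK may well be present, but it is unlabelled and identical across reactions, so it cannot change the ranking. Cleaning could also lower yield until the bands were unmeasurable. Use the standard mixture, keep the trigger factor, and compare band intensities as usual.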